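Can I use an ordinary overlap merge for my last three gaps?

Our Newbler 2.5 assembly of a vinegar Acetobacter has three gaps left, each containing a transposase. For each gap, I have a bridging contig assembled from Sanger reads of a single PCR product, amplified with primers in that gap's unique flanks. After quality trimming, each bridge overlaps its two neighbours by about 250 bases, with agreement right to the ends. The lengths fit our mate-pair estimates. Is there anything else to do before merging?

Go ahead with the standard end-to-end overlap merge, counting each shared stretch once.

Extra care is needed when the bridge is a collapsed repeat contig from the shotgun assembly. Such a contig combines reads from several places, so its tip can run into the neighbourhood of one copy and disagree with all the others. In that case you would accept a partial overlap and cut back the tip in favour of the unique flank.

Your bridges each come from one product amplified from one locus. Their ends therefore belong to the gaps you are filling, as the complete overlaps confirm. There is no sequence from another location to remove and no reason to loosen the merge criteria.

Orient each bridge, merge it with its own two neighbours, and keep the three fills separate, since transposase copies can differ slightly. Then map your read pairs to the finished sequence and confirm normal spacing, orientation and coverage across all six junctions. If those look sound, move on to annotation.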